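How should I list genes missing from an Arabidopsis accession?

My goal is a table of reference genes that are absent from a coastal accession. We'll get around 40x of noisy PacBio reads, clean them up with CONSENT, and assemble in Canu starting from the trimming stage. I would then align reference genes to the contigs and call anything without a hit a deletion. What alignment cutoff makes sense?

Change the assembly before choosing a cutoff. On such Arabidopsis data, replacing Canu's correction with CONSENT drops about a third of the assembly and cuts NGA50 more than tenfold. Many genes your plant carries would look deleted at any threshold. Start Canu from raw reads with its correction on, which restores the length and avoids that fragmentation. If you also try miniasm, compare correcting first with polishing a raw-read assembly, because early correction can break its contigs too. Build your table from the full-length assembly, accepting deletions where raw reads span the junction.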